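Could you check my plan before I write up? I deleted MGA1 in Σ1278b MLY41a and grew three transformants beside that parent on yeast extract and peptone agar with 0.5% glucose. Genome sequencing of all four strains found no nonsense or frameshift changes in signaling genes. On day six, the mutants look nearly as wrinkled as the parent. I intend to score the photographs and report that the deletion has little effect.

Your comparison is sound. A parental control misleads when the parent is MLY40α, whose nearly invisible RIM15 stop (1216G>T) magnifies the effects of mga1Δ and tpk2Δ. You used MLY41a, which has intact RIM15, and your sequencing agrees. All your strains are MATa, so the slight smoothing associated with MATα does not enter either.

Code the photographs, score them blind, and compare each transformant with the parent. If the scores match your impression, report little effect on colony structure under these conditions, naming the strain and medium. You need no further crosses.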